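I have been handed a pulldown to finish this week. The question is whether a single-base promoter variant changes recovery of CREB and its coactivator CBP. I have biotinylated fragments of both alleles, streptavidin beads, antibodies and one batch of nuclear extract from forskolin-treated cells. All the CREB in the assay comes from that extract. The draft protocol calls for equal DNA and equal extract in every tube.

Above all, I need to split that extract evenly between beads carrying equal amounts of each allele. Would matched loading mislead me? It could if I were preloading purified isoforms, since too much added factor can depress coactivator recovery and each isoform may need its own dose. But I am adding no purified factor. Both alleles meet the same endogenous CREB pool, and any difference in what they capture is what I want to measure.

I will follow the draft, include a binding-site mutant for background, and blot CREB and CBP across three independent pulldowns.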